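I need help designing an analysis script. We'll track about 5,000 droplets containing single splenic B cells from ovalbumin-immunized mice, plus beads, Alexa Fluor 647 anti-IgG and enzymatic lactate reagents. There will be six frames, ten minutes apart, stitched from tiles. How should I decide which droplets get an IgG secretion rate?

Any rate presumes an intact label, and yours sits beside both a cell and another assay's enzymes. Such company can consume a label in some compartments and spare it in others, while a ratio of two dimming regions still looks respectable.

With lactate reagents present, a substantial, variable fraction of these B cells bleaches the dye droplet-wide, probably through oxidation. A script reading only bead-to-droplet ratios would give them unreliable rates.

Have it test total signal first, and acquire the same cells without lactate reagents as a reference. Compute 100 × (first intensity − lowest later intensity) / first intensity for each whole droplet. Set the cutoff at the occupied reference droplets' median plus three standard deviations. Above it, rule out stitching and tracking errors, then output "unmeasurable", never zero. Report that fraction, and compare the remaining rates with the reference run, since the exclusion preferentially removes high lactate producers.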